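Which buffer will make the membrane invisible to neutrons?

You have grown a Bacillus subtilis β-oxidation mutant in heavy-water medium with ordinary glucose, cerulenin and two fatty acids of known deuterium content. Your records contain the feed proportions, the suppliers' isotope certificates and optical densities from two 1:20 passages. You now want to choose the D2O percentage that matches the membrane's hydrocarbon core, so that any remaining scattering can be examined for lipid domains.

Records like these come from tracking what entered the flask and how well it grew, which leaves membrane composition unmeasured. Two passages predict 0.25% inherited chains at best. Clearance and adaptation may need five to eight, though that range is thinly supported. Leftover native chains can shift the match point and produce scattering that you might attribute to domains.

1. Resume passaging, with methyl ester GC/MS each time. Follow unsupplied species and the broad, early peaks of partly deuterated, cell-made chains.
2. Include a cerulenin flask without fatty acids at each passage. Retitrate the inhibitor if it grows or if native peaks plateau.
3. Harvest when native chains meet your tolerance, and analyze that harvest, because cells do not preserve the feed ratio.
4. Calculate the core's scattering length density as Σ(x·b)/Σ(x·v). For each chain, x is its measured mole fraction, b its scattering length given its labeling, and v its volume.
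5. Interpolate between the values for H2O and D2O to find the matching buffer.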